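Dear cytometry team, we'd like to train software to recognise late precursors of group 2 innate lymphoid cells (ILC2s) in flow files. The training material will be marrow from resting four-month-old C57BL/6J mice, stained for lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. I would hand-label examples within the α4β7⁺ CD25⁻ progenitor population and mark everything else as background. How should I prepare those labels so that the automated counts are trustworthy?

Your software would learn to undercount, because late precursors in resting adult C57BL/6J marrow are dim for α4β7, and those below your cutoff would become background. Label lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ events instead. Reject ILC2s using ST2, as about one ST2⁺ ILC2 in twenty escapes CD25 exclusion.

I can't give you a dependable figure for the α4β7 loss. In several files, verify that uncommitted PD-1⁺ IL17RB⁻ progenitors are α4β7-bright, then toggle your cutoff and compare precursor totals. Keep it only if they barely change, and otherwise train without it.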